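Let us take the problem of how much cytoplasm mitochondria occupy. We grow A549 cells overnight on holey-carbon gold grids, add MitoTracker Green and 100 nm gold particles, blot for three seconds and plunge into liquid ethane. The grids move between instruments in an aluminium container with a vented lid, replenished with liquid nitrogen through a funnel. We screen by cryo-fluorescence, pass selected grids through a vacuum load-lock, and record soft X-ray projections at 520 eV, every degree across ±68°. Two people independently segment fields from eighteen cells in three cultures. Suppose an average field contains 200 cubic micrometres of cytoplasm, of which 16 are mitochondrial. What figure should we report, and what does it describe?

The quantity starts as mitochondrial volume in a living cell, so the first question is whether preparation changes it. Ordinary MitoTracker staining and a three-second blot should disturb it little, and plunging avoids the shrinkage of dehydration. At 520 eV, contrast comes from carbon-rich material absorbing more strongly than water, so poorly stained mitochondria are still counted.

During transfer, moisture could enter through the lid or funnel and settle as frost. However, nitrogen boil-off flows outward, submerged grids are shielded from air, and the load-lock limits further deposition. Ice has an attenuation length of roughly 10 micrometres at this energy, so even an extra 100 nanometres removes only about 1% of the photons. Spoiling a field would take heavy deposits or large crystals, which would be visible. Frost might cost an occasional field, but it cannot change the volumes inside a frozen cell.

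Reconstruction leaves out the angles beyond ±68°, blurring boundaries along the beam. Both segmenters would share that error, but mitochondria several hundred nanometres across should remain well defined. Even a 10% error in their volume would shift the result by less than one percentage point.

The largest part left behind is the rest of the cell. An A549 cell holds very roughly a thousand cubic micrometres of cytoplasm or more, so each field samples only a portion. Mitochondria tend to be denser near the nucleus than at the thin margins. Field placement therefore matters for extrapolation to whole cells, although it leaves the measurement within the fields valid.

The figure to report is 16/200, or about 8%, with its variation among cells and cultures. It describes the mitochondrial fraction of cytoplasmic volume, excluding the nucleus, in the imaged regions of frozen-hydrated A549 cells grown on grids.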